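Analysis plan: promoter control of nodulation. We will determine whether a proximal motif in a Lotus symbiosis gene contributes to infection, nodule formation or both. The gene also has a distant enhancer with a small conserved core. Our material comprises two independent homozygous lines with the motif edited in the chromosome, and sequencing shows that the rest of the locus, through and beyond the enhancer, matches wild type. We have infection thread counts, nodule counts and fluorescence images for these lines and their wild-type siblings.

The natural first analysis is to compare each edited line directly with its wild-type siblings, and we will do that. Such a comparison can mislead when a rescue construct carries an enhancer trimmed near its core. The construct may barely suffice, making a helpful motif seem indispensable, and a longer fragment is then needed. Here the edit is chromosomal, and the enhancer retains all its native flanks and spacing. No comparison of fragment lengths is required.

We will treat the plant as the unit of analysis. For each genotype, we will report the fraction of plants with infection threads, with any nodules and with infected nodules, together with counts per plant and confidence intervals. Uninfected nodules will be calculated as total minus infected nodules, with sections confirming the classification.

A reduction shared by both lines will indicate that the motif contributes to that process. Complete loss in both will indicate a requirement under our growth conditions. If infection and nodule formation both disappear, we will report that both depend on the motif.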